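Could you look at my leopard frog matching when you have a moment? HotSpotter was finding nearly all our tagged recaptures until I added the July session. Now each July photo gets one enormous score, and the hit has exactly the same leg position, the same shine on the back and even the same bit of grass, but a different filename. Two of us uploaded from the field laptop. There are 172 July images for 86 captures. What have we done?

You've almost certainly imported July twice. Your 172 images are exactly two per capture, and identical shine and grass mean each photo is matching its own copy, which swamps the real recaptures.

Back up the database, then confirm by comparing file checksums, or capture times if the uploads were resized. Remove one of each pair within HotSpotter, keeping whichever has your annotations, and undo any identities assigned from those hits. Clear the cached results and rerun. You should have 86 July images, with the tagged recaptures matching again. If the huge scores persist, restore the database from before July and import one set.

Check that your capture histories haven't gained false recaptures, and have one person do future uploads, keeping the camera's filenames.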